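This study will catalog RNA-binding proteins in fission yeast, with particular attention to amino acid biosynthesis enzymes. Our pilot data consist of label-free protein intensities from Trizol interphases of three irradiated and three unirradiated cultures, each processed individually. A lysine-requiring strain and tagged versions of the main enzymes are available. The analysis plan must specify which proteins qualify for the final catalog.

Pilot hits will remain candidates, because crosslinked complexes increase free protein recovery and separate controls consequently understate background. We will label cultures with heavy or light lysine, irradiate one, and pool them equally before extraction. Abundant proteins whose bound-to-free ratio, (irradiated − control)/(2 × control), reaches 1 will proceed to immunoblotting of equal aliquots with and without RNase. Catalog entry requires a stronger normal-mass band after digestion, and other candidates will be marked unresolved. Since this approach rests mainly on human cells, we will first check a known yeast binder and a nonbinder.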